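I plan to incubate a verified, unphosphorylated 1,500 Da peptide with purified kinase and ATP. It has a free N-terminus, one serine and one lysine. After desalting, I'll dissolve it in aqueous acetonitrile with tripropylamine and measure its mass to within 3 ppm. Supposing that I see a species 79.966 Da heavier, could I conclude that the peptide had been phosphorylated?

The usual rival is sulfation, but your defined reaction has no sulfate donor.

What caught my eye was the base added before detection, since sample handling can produce impostors. In DNA footprinting, a modified thymine is unexpectedly cut, and its band can masquerade as guanine. Tripropylamine, unless pretreated with a primary amine, can deliver propionaldehyde that adds 40.031 Da to an N-terminus. If your lysine reacted too, the total would be about 80.

For that to fool you, however, your measurement would have to be too coarse to distinguish 80.063 from 79.966. They are nearly 0.1 Da apart, and 3 ppm at your mass is about 0.005 Da. Assignment by accurate mass works well under these conditions. Use the tripropylamine as planned, and if you see +79.966, report phosphorylation.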